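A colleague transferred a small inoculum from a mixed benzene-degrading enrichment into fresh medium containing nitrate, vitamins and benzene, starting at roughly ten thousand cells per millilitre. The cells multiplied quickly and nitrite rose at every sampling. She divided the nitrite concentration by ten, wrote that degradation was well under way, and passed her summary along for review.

Most people would make that division first, but her benzene is probably almost untouched. After heavy dilution, non-degraders can grow first, apparently on vitamins, and produce several tenths of a millimolar nitrite. Benzene consumption tends to begin as nitrite accumulation slows. She should report only nitrate-reducing activity until she has measured benzene by gas chromatography in replicates, alongside uninoculated, benzene-free and vitamin-free controls. She should then plot nitrite against nitrate consumed and confirm that benzene falls where the slope drops below one.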